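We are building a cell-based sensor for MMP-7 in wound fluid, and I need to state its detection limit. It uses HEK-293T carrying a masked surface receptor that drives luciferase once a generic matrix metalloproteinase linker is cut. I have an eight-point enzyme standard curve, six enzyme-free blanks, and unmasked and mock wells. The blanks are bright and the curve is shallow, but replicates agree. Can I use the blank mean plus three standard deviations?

Find out why the blanks are bright before you apply that rule. Your host expresses MMP-2, -11, -15, -16 and -17, which may have triggered most of the receptor already. That would flatten the curve and worsen the limit. Marimastat is a poor remedy because it leaves background and must be removed before you can detect MMP-7.

Make a control receptor with an equal-length 3C linker. If its blanks are bright too, fix the mask. If they are dark, rebuild the sensor in cells with all five genes knocked out, confirming every locus by sequencing and checking that unmasked receptor is produced normally.

After adjusting for expression, calculate (blank − mock)/(unmasked − mock). Look for agreement with the 3C control and a nearly unmasked signal at saturating enzyme. Then repeat the standards and read your threshold off the new curve.

This fix has had little testing, and reports from other labs conflict. Check your own case by tagging the mask and blotting blank wells for receptor that has shrunk and lost the tag.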